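Under the electron microscope, a reversed DNA replication fork has four arms. When the nuclease inhibitor mirin makes such forks more plentiful, people infer that they were being degraded. Yet mirin also affects a competing restart pathway, and possibly causes more forks to reverse.

Bafilomycin, similarly, is meant to stop lysosomes digesting proteins. Its target pump also acidifies the Golgi, so long treatment probably strands cargo there, understating delivery to lysosomes. Each drug touches two processes, and the experimenter reads one.

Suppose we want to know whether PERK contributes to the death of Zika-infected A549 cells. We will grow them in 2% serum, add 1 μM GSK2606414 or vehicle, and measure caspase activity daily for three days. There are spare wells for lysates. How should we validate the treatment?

Again, one compound is supposed to isolate one branch of a connected system. Any branch that moves with it gets included under its name. Here that branch is IRE1α, another stress sensor. If it favours death, PERK may look too important, and if it protects, too slight.

You couldn't deduce the timing: IRE1α phosphorylation is spared at 24 hours and partly reduced at 48 and 72. Nobody knows why, and titration doesn't uncouple it from PERK inhibition. So each day, blot phosphorylated and total IRE1α beside PERK, whose slower band should vanish. Read the sensors themselves, since their phosphorylation outlasts ATF4 and spliced XBP1. If both are down, deplete PERK before assigning it the deaths.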